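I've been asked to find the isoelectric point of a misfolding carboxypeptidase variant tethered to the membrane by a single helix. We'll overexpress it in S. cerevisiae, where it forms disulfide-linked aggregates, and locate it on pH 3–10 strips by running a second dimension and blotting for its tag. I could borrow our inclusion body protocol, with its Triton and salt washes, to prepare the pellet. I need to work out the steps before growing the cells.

I shouldn't borrow that protocol. Washing in 1% Triton X-100, with a high-salt round, makes this sort of anchored aggregate grow and stop dissolving in focusing buffer. I'd throw the variant away at the clearing spin and probably decide it was hopelessly insoluble. Perhaps the exposed anchors cling together, though that is only a guess. What matters for me is that aggregates from unwashed membranes dissolve nearly in full.

So I'll break the cells without detergent and put the membrane pellet straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. I can't leave out the DTT with all those disulfides. After spinning for 45 minutes at 16,000 × g and 20°C, I'll blot matching proportions of input, supernatant and pellet. That tells me about extraction, and the first strip will tell me about focusing.

There will be more yeast protein in the sample. Should that force a wash, I'll use just 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. The first batch goes in unwashed.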